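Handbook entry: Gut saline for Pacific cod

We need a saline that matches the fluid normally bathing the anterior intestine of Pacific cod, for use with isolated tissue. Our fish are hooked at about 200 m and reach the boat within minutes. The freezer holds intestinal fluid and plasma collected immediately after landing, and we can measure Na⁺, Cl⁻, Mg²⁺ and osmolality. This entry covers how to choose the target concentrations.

1. Avoid basing the recipe on those frozen samples. Even a brief ascent can apparently force seawater into the intestine, raising anterior Na⁺, Cl⁻ and osmolality while diluting Mg²⁺.
2. Confirm that cod survive capture, then let them recover in aerated seawater at bottom temperature.
3. Stagger sampling from about nine days until values plateau, because the minimum recovery time is unknown. Leave fish unfed and unhandled for four days beforehand to limit disturbance.
4. Use the plateau concentrations, checking that gut and plasma osmolalities nearly match. Keep the frozen samples as a capture-affected comparison.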